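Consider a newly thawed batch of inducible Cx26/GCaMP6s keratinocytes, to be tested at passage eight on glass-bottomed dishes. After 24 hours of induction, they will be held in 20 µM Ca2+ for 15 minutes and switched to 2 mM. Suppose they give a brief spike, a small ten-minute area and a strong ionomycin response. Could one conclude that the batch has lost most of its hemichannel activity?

The inference treats a downstream response as a direct measure of its trigger. Such a response can fail with the trigger intact, if the preparation has disabled a step between them.

Here the trigger is probably the influx seen as the spike, and the downstream response is a delayed wave, perhaps from internal stores. Incubation at 20 µM can abolish this wave despite active channels. Ionomycin shows only that the indicator responds, so a good batch might be discarded.

Most of the area comes from the wave, and the starting Ca2+ must be set to retain it, even though lower concentrations favour opening. Retest fresh dishes after 15 minutes in 60 µM, verify the final 2 mM, and include uninduced and blocked controls. A blocker-sensitive wave peaking at 2–3 minutes would point to the buffer and support keeping the batch.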